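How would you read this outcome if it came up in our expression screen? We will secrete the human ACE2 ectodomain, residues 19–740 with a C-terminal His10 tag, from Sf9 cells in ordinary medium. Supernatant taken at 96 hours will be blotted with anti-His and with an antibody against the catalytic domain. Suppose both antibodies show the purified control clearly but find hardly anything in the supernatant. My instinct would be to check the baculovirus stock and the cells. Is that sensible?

Yes, that outcome calls for ordinary expression troubleshooting.

A weak anti-His band alone would be ambiguous. The full ACE2 ectodomain clips its own C-terminal tag during insect-cell culture, so medium full of protein can look empty on that blot. But trimming the tail leaves the catalytic domain in place, and an antibody against that domain would still give a strong band.

You specify that this antibody also finds almost nothing, while detecting the control. The detection works, and there is little ACE2 in the medium. Tag loss cannot account for that. The measures that preserve the tag, T371W or EDTA in the culture, would not address your shortage, and EDTA itself reduces yield.

Confirm the construct's sequence, including its signal peptide and reading frame. Check the bacmid, titre the baculovirus, and make sure the cells are healthy and growing in log phase at infection. Blot the cell pellet as well, to see whether ACE2 is being made but retained. Start with the stock and the cells, as you proposed.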